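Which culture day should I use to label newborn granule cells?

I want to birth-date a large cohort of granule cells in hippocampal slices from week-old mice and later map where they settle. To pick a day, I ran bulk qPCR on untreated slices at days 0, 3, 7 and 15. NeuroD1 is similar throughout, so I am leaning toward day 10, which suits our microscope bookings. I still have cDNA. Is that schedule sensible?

Rerun that cDNA for DCX, and ideally Hes5, before booking anything. Your schedule assumes that steady NeuroD1 means steady neurogenesis. In cultured slices, that transcript can persist near its original level for a fortnight while the supply of new granule cells shrinks to about a tenth. By day 10 you may have very few to label.

For each sample, take target Ct minus reference Ct as ΔCt, then compute 100 × 2^−(ΔCt − mean day 0 ΔCt). Day 0 must be freshly cut tissue. The likely pattern is a halving of both genes by day 3, ending at 20–30% of baseline. If you see it, label during the first two days. Don't predict cell yield from those percentages, as they would overestimate it.

This pattern is not established across ages and media, so pilot the timing. Pulse sister slices with BrdU for 48 hours from day 0 or day 7, fix each set 14 days after its pulse, and compare BrdU/Prox1 double-positive cells per dentate area. Let those counts settle your schedule.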